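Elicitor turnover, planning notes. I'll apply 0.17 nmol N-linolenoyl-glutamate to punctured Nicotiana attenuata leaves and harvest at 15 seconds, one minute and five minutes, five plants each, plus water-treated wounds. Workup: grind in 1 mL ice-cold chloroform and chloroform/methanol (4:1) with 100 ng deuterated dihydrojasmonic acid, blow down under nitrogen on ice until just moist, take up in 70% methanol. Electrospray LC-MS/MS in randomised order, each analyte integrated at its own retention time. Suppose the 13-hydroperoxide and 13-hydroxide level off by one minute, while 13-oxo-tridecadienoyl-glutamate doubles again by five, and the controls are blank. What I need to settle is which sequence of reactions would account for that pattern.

The chain length is your best clue. A thirteen-carbon oxo-diene that retains glutamate requires cleavage between C13 and C14. Ordinary hydroperoxide lyase cuts between C12 and C13, giving a twelve-carbon product and hexenal, so it doesn't fit. Beta-scission of a 13-alkoxyl radical does.

Could that chemistry happen during workup? Water-treated wounds can't exclude it, since they lack substrate. However, cold solvent and stopping short of dryness limit oxidation, and identically handled extracts with equal hydroperoxide at one and five minutes should generate similar amounts of artefact. That wouldn't explain a doubling. Hydroperoxide could also fragment in the electrospray source, but those ions would appear at the parent's retention time, so your separate integration deals with that.

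I would propose a branched sequence. Wounding exposes the conjugate to leaf 13-lipoxygenase, which rapidly forms the 13-hydroperoxide. Some undergoes two-electron reduction to the 13-hydroxide. Some undergoes one-electron reduction, plausibly by lipoxygenase itself, to the alkoxyl radical, which splits into 13-oxo-tridecadienoyl-glutamate and a five-carbon fragment. The hydroperoxide levels off because formation roughly balances consumption, while the oxo product keeps accumulating downstream. The hydroxide is a side product whose formation slows or is matched by removal, and its plateau doesn't make it the aldehyde's precursor. The structures and timing support that scheme, although assigning the enzyme would take something like lipoxygenase-silenced plants.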